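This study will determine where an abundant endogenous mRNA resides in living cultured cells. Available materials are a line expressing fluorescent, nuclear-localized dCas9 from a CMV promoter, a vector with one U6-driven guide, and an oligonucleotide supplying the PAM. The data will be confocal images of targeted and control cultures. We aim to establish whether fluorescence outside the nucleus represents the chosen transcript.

**Rationale.** The balance of guide to dCas9 will be settled before localization is interpreted. The existing vector may load too little of the protein to produce visible labeling, however common the target. Unloaded protein accumulates in nucleoli, while excess escapes into the cytoplasm and raises background.

**Constructs.** The principal variable will be cassette number, set at one, three or six per plasmid. Every cassette will contain its own U6 promoter, the same spacer, a scaffold and a Pol III terminator. Each plasmid will carry a separate mCherry marker and have a non-targeting counterpart of equal copy number. Arrays will be Gibson-assembled with unique linkers, maintained in recombination-deficient bacteria and checked for lost repeats.

**Expression and acquisition.** Tet-On dCas9 will replace CMV expression where feasible. Induction will begin 12 hours before transfection, with doxycycline titrated from about 1 µg/mL to give detectable nuclei and dark cytoplasm in the absence of guide. Plasmid and PAM-supplying oligonucleotide (PAMmer) will both be delivered, since guide alone relocates the protein incompletely. Imaging will follow about 24 hours later.

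**Endpoint.** Approximately 100 marker-positive cells per condition will be scored as R = (C − B)/(N − B), where C and N are mean cytoplasmic and nuclear intensities and B is background.

**Decision rules.** R should increase with cassette number and surpass the matched control. Persistent nucleolar fluorescence will prompt adjustment of guide supply or induction before any spacer change. Accepting the label will also require smFISH colocalization, weaker signal with a PAM-proximal mismatch, and unchanged target RNA and protein.

**Limits.** Support for these copy numbers is largely confined to abundant transcripts in U2OS cells, and guide shortage is an inference. One cassette can suffice in other systems, and six may not be ideal. The copy series will therefore determine the working construct.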